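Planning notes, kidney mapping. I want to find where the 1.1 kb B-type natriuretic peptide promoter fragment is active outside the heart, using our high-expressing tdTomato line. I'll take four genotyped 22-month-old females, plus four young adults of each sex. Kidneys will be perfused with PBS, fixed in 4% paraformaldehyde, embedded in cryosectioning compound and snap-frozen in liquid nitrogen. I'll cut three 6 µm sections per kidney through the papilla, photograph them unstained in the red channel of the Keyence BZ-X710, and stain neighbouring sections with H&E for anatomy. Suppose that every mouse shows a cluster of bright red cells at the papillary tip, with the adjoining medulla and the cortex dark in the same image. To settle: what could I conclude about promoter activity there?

Reading unstained red fluorescence as reporter expression relies on the protein surviving processing and the tissue being comparatively dark. tdTomato tolerates paraformaldehyde and freezing well, but kidney is notably autofluorescent, so I should ask whether a long exposure could create this picture.

The strongest background normally comes from cortical proximal tubules. If I were overexposing, the cortex should glow first, yet it is dark in the same image. Lipofuscin or papillary deposits could give local signal at 22 months, but they would hardly produce the same bright cellular cluster in every young adult. Perfusion can leave blood in the papilla, but red cells would lie within vessels, recognisable against the H&E, and are unlikely to outshine the cortex so consistently. A non-transgenic kidney at the same exposure would be a cheap confirmation, and I would expect its tip to be dark.

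The method also relies on the transgene reflecting its promoter. With one high-expressing line, the insertion site could contribute, and 1.1 kb may omit native regulatory elements. That limits how far I can generalise, although it does not undermine the observation.

I would conclude that the signal is tdTomato and that, in this line, the promoter fragment is active in cells at the papillary tip, in young adults of both sexes and in old females. Activity in the sampled cortex and adjoining medulla is below detection. Showing that this is independent of insertion site would need a second line, and claiming native BNP expression would need Nppb transcript detection.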